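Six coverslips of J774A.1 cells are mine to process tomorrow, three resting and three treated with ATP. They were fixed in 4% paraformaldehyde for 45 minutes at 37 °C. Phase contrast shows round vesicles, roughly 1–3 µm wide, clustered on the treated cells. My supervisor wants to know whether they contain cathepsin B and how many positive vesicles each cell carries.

The step to get right is letting antibody in without knocking the vesicles off. Our bench bottle of 0.1% Triton X-100 is far too strong, given that fixed vesicles can detach at 0.004% Triton with 0.01% SDS.

I will add 60 µL of that bottle and 150 µL of 0.1% SDS to 9.79 mL of PBS, making 0.0006% Triton and 0.0015% SDS. After 8 minutes at room temperature, I will wash once, pipetting away from the cells. Then come 5% serum and an hour in each antibody, all without detergent.

In the confocal stacks I will score vesicles over 0.5 µm that lack DAPI-stained fragments, and note what proportion of cells have any. Perhaps half will have fallen off by then, so my report will say "at least" before each count. Phase-contrast counts at the end, divided by counts taken today, will estimate retention.

This recipe comes from a single marker, so I will check the cathepsin signal against isotype and no-detergent controls.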